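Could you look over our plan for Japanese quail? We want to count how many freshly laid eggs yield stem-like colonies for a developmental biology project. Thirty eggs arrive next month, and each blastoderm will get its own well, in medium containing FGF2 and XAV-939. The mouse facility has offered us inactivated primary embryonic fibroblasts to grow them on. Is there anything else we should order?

Order the STO mouse fibroblast line and IWR-1. In this kind of medium, chicken blastoderm mostly differentiates on primary fibroblasts. Expect colonies from about one chicken embryo in ten on those feeders, but from most on STO. Adding a second inhibitor does not close that gap.

Seed each blastoderm on mitomycin-inactivated STO with IWR-1, XAV-939 and 4 ng/mL FGF2, and plan for only several passages. Quail may rank the feeders differently, so first try spare embryos on both and divide embryos giving colonies by embryos seeded.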